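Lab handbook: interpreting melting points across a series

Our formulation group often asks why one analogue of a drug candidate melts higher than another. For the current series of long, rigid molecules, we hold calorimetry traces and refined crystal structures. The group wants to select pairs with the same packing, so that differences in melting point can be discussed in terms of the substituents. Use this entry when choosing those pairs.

1. Run XPac on the shared core and verify that its 3-D construct omits no molecules, because alternate molecules alone can produce that result.
2. Overlay 20 to 30 molecules in Mercury, allowing molecular differences, and see that they span more than a double layer. The default 15 can match within one despite different stacking.
3. Accept a pair as isostructural only when both matches are complete. Otherwise, discuss packing as a possible contributor, since you could wrongly credit the melting point difference to the substituent's interactions alone.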